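A fly geneticist would naturally expect a permanently active receptor to add signal, or at worst do nothing. Yet one that raises a phosphorylation signal in cultured cells pushes it below normal when overexpressed in the developing wing. It probably draws an essential partner away from a related receptor that normally supplies that signal.

A microscopist meets a similar surprise when a tagged splicing factor, expressed sparingly, hardly moves to laser-damaged DNA. Most copies are probably tied up in splicing, since blocking splicing or supplying more protein reveals recruitment. In both cases, one activity seems to suffer because another holds something it needs.

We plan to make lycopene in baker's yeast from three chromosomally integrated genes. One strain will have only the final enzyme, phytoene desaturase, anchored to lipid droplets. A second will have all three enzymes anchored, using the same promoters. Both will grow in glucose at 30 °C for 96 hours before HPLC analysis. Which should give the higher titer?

The second strain adds claimants while making no provision for more of what they claim.

| Role | Wing | Nucleus | Yeast |
|---|---|---|---|
| Limited supply | Partner receptor | Splicing factor | Droplet surface |
| Intended user | Native receptor | Damage site | Desaturase |
| Rival | Added receptor | Splicing | Upstream fusions |
| What may fall | Signal | Recruitment | Lycopene |

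Anchored proteins appear to compete for surface, so the triple strain may make less despite bringing its enzymes together. This is not assured, because laboratories disagree on whether co-anchoring costs yield, and the reason is unknown.

To find out, establish the best single fusion first. Begin with the desaturase, since phytoene is the most hydrophobic substrate, and test it facing inward and facing the cytosol. Include the parent and the first enzyme anchored alone, facing the cytosol. Measure every combination against the best of these, and blot each protein alone and co-anchored. Reduced abundance would point to competition, especially if enlarging the droplets with oleic acid recovers some titer.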